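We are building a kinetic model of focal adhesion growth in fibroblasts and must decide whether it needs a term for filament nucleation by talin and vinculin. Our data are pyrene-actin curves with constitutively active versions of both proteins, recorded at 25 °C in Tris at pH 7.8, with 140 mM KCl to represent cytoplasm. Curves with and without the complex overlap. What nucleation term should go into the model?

These curves cannot justify a term of zero. Consider how they arise.

Fluorescence tracks polymer, so its slope is approximately proportional to N(k₊C − k₋), where N is the concentration of growing ends, C is free monomer, and k₊ and k₋ are the association and dissociation constants. A complex that stabilizes fleeting actin nuclei raises N. Its effect therefore depends on both the supply of nuclei and its grip on them.

Salt weakens that grip by screening charges. Warmth and lower pH favor actin assembly, plausibly increasing the supply. Your buffer imposes the salt penalty without either benefit, which can hide nucleation entirely. It follows that all three variables must be set together.

1. Use 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, with MOPS adjusted to pH 7.0 at 37 °C. Prewarm and verify the cuvette temperature.
2. Pilot 1.5–2.5 µM actin, reducing it if the lag is unmeasurable.
3. Record actin alone, each protein and the complex, titrating one partner at low micromolar levels.
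4. Calculate R = maximum sample slope / maximum actin-only slope in identical conditions.
5. Repeat at 25 mM KCl, pH 7.8 and 20 °C. If R stays near one in both buffers, suspect the preparation or incomplete activation.
6. If the warm assay is positive, step toward 150 mM KCl, since activity above 100 mM is unestablished.

Because slope reflects both filament number and growth, R is not a nucleation rate. Count filaments by TIRF microscopy, and measure capping through elongation from about 100 pM spectrin-actin seeds. Finally, repeat with profilin, which greatly reduces this nucleation, and base the model term on the extra filaments appearing per unit time in its presence.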